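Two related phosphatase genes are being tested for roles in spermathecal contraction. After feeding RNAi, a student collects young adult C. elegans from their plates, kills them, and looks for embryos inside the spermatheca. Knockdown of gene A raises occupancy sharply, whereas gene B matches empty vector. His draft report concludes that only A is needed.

**1. What might this hasty conclusion get wrong?**

It could dismiss a real regulator. Worms with ordinary occupancy on plates can fail most transits once immobilized, perhaps because body wall contractions had been helping embryos out. Scoring more killed worms would not reliably reveal this.

**2. What should he do before rejecting B?**

He should immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads and film the first ovulation at one frame per second, until exit or for 30 minutes. Five animals will catch a 60% failure rate about 99% of the time, and any abnormality calls for ten or more. He should count unfinished transits as failures, compare with identically mounted controls by Fisher's exact test, and compare timings too. B goes only if the movies also look normal.

**3. What could he claim if B fails while controls finish?**

He could report normal occupancy with defective transit under immobilization. Assistance from movement has not been tested directly, and sensitivity to mounting could produce the same pattern.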